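Dear colleague,

Whatever fails to respond in a sample waters down whatever does. In the ear's hair cells, one end stays fluorescent when calcium drops, probably because dye is caught in organelles. Microscopists recover the drop by measuring only the other half.

Trypanosome parasites offer a chemical version. They build fatty acids from carbon-13 acetate, but the label is undetectable, probably swamped by abundant unlabelled fat. Both signals get lost in a bystander's contribution. Now to your plan.

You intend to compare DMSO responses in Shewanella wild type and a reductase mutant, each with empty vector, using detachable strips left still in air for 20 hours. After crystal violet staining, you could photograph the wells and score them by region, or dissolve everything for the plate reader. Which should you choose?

The reader would merge two separate growths, shrinking any change confined to one. Your bystander is the air–liquid ring, and your responsive half is the bottom. The strains could appear identical even if the gene matters.

Take the photographs, from the side and below. DMSO respiration can promote mainly bottom attachment, while an empty vector can fatten the ring enough to hide a twofold effect. Add plasmid-free versions of both strains, with and without DMSO. If rings are heavy, you could then try dissolving just the bottom in 50 µL of 30% acetic acid for 15 minutes, unshaken. That method is untested, so confirm that it clears the bottom and spares the ring.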